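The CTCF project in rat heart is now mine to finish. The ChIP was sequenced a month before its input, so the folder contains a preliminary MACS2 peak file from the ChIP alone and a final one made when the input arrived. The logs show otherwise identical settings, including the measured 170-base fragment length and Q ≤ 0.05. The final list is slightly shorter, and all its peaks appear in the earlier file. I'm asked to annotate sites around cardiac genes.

Every final peak was already there before the input arrived. That tells me the input has only taken calls away, which is the job I wanted it to do.

I would be concerned if the list had grown severalfold. A thin or patchy control can give MACS2 a lower local background than the ChIP's own surroundings would, letting barely raised regions become significant. Then I'd have to isolate the added peaks and examine their shape and motif content before accepting them. Here there are no added peaks to examine, and the matching settings mean that a change in fragment length isn't confusing the picture.

I'll use the final, input-controlled file. What remains is routine: exclude known artifact regions for this assembly, confirm that the CTCF motif is concentrated at summits, and make sure well-established sites are present. Then I'll intersect the peaks with the cardiac gene coordinates. Both counts and the command will go in my methods note, and I can start the annotation today.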